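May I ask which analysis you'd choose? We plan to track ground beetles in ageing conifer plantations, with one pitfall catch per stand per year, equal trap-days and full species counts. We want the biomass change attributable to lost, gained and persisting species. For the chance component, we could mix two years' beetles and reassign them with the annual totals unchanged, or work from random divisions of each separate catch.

Ask of each method whether a real trend could alter the net change it attributes to chance. If it could, removing chance will remove some of the trend. Mixing years fails that test. If canopy closure cuts every species' catch by a quarter, the reassigned catches will also differ by a quarter in expected biomass, and you would conclude that stand age made no difference.

Choose the separate catches. Assign each one's beetles randomly to two halves, letting a Poisson draw with a mean of half the catch set the first half's size. Partition each half against the other, and use these results as the zero-year point in a regression on years elapsed. Supply the remaining points by comparing the same halves across years, first with first and second with second.

Halves reportedly match true replicates in small suction-sampled grassland plots, but clumped beetles could make them too alike. Run duplicate trap sets in a few stands, and compare their noise with that of the halves at similar catch sizes before relying on the baseline.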